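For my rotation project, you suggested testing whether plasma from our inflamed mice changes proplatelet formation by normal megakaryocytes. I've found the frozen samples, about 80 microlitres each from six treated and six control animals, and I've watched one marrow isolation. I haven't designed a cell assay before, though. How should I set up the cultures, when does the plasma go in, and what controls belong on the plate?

Add plasma to mature megakaryocytes, so that you test proplatelet formation rather than maturation. Practise with spare plasma first.

1. Culture normal marrow for four days in DMEM, 10% FBS, 50 ng/ml TPO and 100 U/ml hirudin, then enrich on a BSA gradient.
2. Seed about 2,000 cells per well in a 96-well plate, in the same medium. Serum withdrawal can itself increase proplatelets, potentially masking stimulation by plasma. This varies between labs, so check with spare serum-free wells.
3. Immediately add 5% plasma (100 microlitres final volume), in triplicate per mouse. Single-use aliquots will cover three independent preps.
4. Include control-mouse plasma (your main comparison), medium alone and matched anticoagulant alone.
5. Photograph at 6 and 24 hours, scoring percentage with proplatelets and viability blind. Each plasma donor is one replicate.

Check the anticoagulant first. Citrated or EDTA plasma can clot in medium, so keep hirudin (about 100 U/ml) in every well.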